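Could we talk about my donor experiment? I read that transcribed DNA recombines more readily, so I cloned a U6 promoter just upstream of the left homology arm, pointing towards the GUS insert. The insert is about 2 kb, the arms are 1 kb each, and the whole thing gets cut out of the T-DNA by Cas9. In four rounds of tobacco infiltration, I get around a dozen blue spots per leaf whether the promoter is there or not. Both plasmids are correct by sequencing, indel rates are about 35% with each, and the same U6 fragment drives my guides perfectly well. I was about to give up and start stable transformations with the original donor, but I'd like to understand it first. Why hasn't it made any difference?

Most likely it is the placement. U6 can do nothing at the left end yet raise knock-in severalfold from the right, reading backwards. The mechanism is unproven, and the better end may vary by locus. Polymerase III stops at runs of roughly four to six Ts, but opening the donor duplex may not need a full transcript, so keep U6 for now.

1. Put U6 outside the right arm, pointing towards GUS, inside the Cas9 release sites.
2. Compare all three donors in at least three independent infiltrations, normalising to the original. Check that a no-guide control lacks spots and sequenced junctions confirm targeting.
3. If neither end helps, check transcription by RT-PCR either side of the first T run, with no-RT controls. Then consider 35S, scoring by junction PCR since it could express GUS without targeting.

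Hold off on stable transformations, since the original donor may give no knock-ins in a hundred regenerants. Advance the best donor, or the right-end design if you cannot screen.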